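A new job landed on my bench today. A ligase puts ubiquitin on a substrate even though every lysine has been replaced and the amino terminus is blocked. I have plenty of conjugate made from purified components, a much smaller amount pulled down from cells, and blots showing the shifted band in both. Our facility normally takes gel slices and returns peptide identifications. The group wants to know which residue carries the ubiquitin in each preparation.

The candidates are cysteine, serine and threonine, which a lysine-only search would miss. My first instinct is to write off cysteine as too fragile, but identification only needs some molecules to last. With abundant conjugate, both thioesters and oxyesters can come through boiling, a gel and trypsin. I should look for both and test my handling.

1. I will charge a wild-type E2 and its active-site cysteine-to-serine mutant using E1, ubiquitin and magnesium ATP for 30 minutes at 37 °C and pH 7.5, alongside reactions lacking ATP. That gives me a standard for each linkage.
2. DTT and other thiols stay out, because they cleave thioesters. TCEP preserves them in gel assays. Iodoacetamide stays out too, since its double adduct mimics diglycine.
3. I will denature the scarce cellular sample in SDS at room temperature, since heat can strip even serine-linked ubiquitin. Boiled and unboiled standards on one gel will show what heating costs in my hands.
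4. I will digest the Coomassie bands of standards and unknowns alike, overnight with trypsin in 50 mM ammonium bicarbonate, and extract with 50% acetonitrile and 5% formic acid.
5. The search will allow 114.0429 Da on lysine, cysteine, serine and threonine. For unmodified mass M, I will target (M + 114.0429 + 1.00728z)/z, including charges three and four.
6. I will accept a site only with an accurate precursor, fragments excluding neighbouring residues, and no matching signal in the uncharged control.

Failed standards mean I must fix the preparation. If only the substrate is blank, overnight alkaline exposure could still be responsible, so I will try Arg-C Ultra and Lys-C for 3 hours at pH 5 and 37 °C. Its benefit for diglycine is untested, so I will compare both digests on the standards.

Evidence for survival is thin and recovery is unknown. I will not read intensity as occupancy or a blank as absence.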